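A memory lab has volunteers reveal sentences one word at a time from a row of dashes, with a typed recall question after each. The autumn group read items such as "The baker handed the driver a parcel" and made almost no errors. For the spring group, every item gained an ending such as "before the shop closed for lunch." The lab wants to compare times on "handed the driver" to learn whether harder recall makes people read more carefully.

**What should happen to the unchanged words?**

Expect them to be read faster, perhaps by a quarter, even as recall worsens. That size is provisional.

**How could a later addition affect them?**

The dashes reveal length from the outset, so readers may allow less time per word. This explanation is untested.

**How should the lab test its question?**

It should randomly assign new volunteers to easier or harder recall using equally long sentences. Comparing autumn with spring confounds difficulty with length in every region, including those before the addition.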